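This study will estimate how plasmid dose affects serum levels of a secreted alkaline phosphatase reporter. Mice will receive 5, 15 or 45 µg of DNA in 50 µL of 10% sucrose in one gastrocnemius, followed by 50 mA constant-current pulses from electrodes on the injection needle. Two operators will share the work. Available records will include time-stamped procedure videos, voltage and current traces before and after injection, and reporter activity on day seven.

The interval from injection to pulse will be controlled first, because an analysis of dose alone would confuse slow handling with weak dosing. Sucrose strengthens the field by lowering conductance, but living muscle erases nearly half that drop within a minute and the rest by five. A minute's hesitation can roughly halve expression.

Both operators will therefore arm the stimulator beforehand, allow twice the baseline voltage, and pulse as soon as the electrodes are centered in the bolus.

For each muscle, we will extract the delay from video, compute G = I/V from delivered values, and approximate the relative field as G_baseline/G_pulse. Ratios of one or less will be classed as showing no gain and will prompt a review of timing, placement and leakage.

Log reporter activity will be modeled on dose and operator. We will tabulate delays by group and add delay as a covariate in a sensitivity analysis.

Since the recovery rate is not widely established, a pilot will measure conductance and expression in separate mice at zero, one and five minutes.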